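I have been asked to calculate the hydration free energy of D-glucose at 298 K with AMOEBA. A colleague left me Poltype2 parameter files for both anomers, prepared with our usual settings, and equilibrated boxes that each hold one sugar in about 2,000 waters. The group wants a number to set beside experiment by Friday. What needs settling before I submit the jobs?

First I should check whether our settings scaled the hydroxyl oxygen quadrupoles to 0.6 or 0.7. That correction comes from small alcohols. In glucose it weakens hydrogen bonding at five hydroxyls, which would leave my answer about 4–6 kcal/mol less negative than the customary, admittedly uncertain, experimental value. My boxes are dilute, so I want full gas-phase quadrupoles. I'll compare the files with the unscaled multipoles and divide every component of any reduced quadrupole by the factor applied. I'll also label the files for dilute use, since this change makes diffusion in concentrated solutions even more sluggish.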